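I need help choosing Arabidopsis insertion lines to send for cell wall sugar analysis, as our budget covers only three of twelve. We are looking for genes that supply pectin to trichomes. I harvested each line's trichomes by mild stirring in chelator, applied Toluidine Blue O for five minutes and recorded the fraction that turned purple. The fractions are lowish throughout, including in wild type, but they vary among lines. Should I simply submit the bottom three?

Your shortlist needs new counts from a longer stain. Stirred Arabidopsis trichomes require about an hour, even though five minutes suits vortexed ones. Slow passage through undamaged walls is the suspected cause, so your bottom three could merely have the sturdiest or least permeable trichomes.

1. Wash fresh material from every line and wild type into phosphate-buffered saline. Using a cut tip, combine 20 µL portions with 20 µL of 0.02% (w/v) aqueous dye.
2. Keep them dark for 5, 30, 60 or 120 minutes. Find a time by which the purple fraction has stopped climbing in all genotypes, expecting to use an hour or more.
3. Rescore every line at that single time, keeping faint and clear cells in separate categories. Include vortexed wild type to verify the dye.
4. Test parallel portions with Ruthenium Red. A line that turns red while remaining pale in Toluidine Blue O has pectin and needs adjusted staining conditions.
5. Give priority to lines that remain weak with both dyes.

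If none qualifies, partial reductions remain possible, but detecting them will require the chemical analysis.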